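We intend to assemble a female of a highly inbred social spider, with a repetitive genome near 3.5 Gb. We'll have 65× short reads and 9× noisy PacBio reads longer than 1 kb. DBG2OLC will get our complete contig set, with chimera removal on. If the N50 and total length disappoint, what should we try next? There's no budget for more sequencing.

Best answer: Revisit the assumption that a complete input is the best input. When items serve as clues to which pieces belong together, their value lies in being distinctive. Clues found all over the place can suggest wrong pairings, so adding them may weaken the solution.

Your contigs are clues of this sort, telling DBG2OLC which long reads overlap. Very deep ones are probably collapsed repeats, very shallow ones are often errors, and scraps carry little information. A poor first draft could thus make adequate reads look hopeless. Leaving a contig out needn't lose its sequence, which the long reads can still supply.

So try giving it less. On a plot of depth against length, the long contigs will mark the single-copy band, usually below your nominal coverage because of trimming and k-mer counting. Remove contigs shorter than about 300 bp and those outside the band, initially half to 1.5 times its midpoint. You may shed the great majority of contigs and around two-fifths of their bases, and still finish with a longer, more contiguous genome. Rerun with `LD 0`, leaving chimera removal on and everything else unchanged, and compare both figures with the first draft.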